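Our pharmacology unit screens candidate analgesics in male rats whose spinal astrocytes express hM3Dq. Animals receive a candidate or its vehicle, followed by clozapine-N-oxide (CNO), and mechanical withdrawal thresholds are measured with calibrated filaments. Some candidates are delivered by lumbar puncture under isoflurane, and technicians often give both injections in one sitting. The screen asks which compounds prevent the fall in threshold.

Give CNO only to awake rats that can move freely straight afterward. Early low-threshold input appears to make astrocyte activation strengthen nociceptive synapses, which otherwise weaken. Dosing under anesthesia can therefore leave no hypersensitivity to prevent, even in vehicle-treated animals.

1. Separate the puncture from the CNO injection, waiting until the rat walks normally. Alternatively, pilot a catheter implanted days earlier. Being awake only at testing is insufficient.
2. Inject CNO intraperitoneally into habituated animals and record activity for at least 15 minutes. A sedating candidate might reduce the necessary input and so look protective.
3. Include control-vector rats given CNO under each treatment, to account for effects unrelated to the receptor.
4. Measure at about 1.5, 4.5, 24 and 48 hours. Subtract the mean control-vector change from baseline from the mean hM3Dq change to isolate the astrocyte effect.
5. Score candidates only if the vehicle group becomes hypersensitive, because normal thresholds otherwise prove nothing.

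The effects of light or very brief anesthesia are unknown. Check any such shortcut against fully awake dosing before adopting it.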